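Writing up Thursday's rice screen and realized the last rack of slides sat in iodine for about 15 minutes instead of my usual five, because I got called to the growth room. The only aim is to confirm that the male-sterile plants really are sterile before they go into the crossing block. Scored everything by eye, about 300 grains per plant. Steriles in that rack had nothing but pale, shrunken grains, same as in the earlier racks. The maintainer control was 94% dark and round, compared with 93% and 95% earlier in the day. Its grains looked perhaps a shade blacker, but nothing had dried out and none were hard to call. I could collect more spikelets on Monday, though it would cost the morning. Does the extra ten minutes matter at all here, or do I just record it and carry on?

Record it and carry on. The extra ten minutes doesn't affect your conclusion, and I wouldn't spend Monday morning resampling.

Longer in iodine can deepen the color of grains that contain starch, but it won't make filled grains look pale and shrunken. Your steriles still had no dark grains, and the maintainer's 94% sits between the earlier readings, so those plants can go into the crossing block.

For the write-up, something like this will do: "The final rack was stained for about 15 minutes instead of five. Scoring was unaffected (maintainer 94% stained, versus 93% and 95% in earlier racks)."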